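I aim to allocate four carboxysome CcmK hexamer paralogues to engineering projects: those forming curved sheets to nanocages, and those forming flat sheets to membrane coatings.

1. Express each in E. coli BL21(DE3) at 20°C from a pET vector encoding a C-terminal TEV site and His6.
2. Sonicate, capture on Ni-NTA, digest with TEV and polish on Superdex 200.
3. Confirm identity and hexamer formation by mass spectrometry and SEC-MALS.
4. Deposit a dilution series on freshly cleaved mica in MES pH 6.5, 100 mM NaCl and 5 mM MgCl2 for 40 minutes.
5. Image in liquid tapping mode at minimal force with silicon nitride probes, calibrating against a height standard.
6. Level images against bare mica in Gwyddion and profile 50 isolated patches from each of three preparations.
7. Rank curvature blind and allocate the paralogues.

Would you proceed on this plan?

The shape you finally measure belongs to protein that has stayed soluble, eluted from a sizing column and then settled on a charged mineral, and each stage could influence it.

Purification worries me only modestly. A C-terminal tag could alter packing, but you remove it, and mass spectrometry should confirm cleavage. The few remaining TEV site residues are common to all four proteins. Strongly assembling material may be lost in the pellet or column void, but the recovered hexamers have the same sequence and should be able to assemble again. SEC-MALS establishes that starting state, although it says nothing about sheet shape. Gentle tapping, height calibration and levelling against bare mica deal reasonably with compression and processing artefacts.

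Deposition is the harder problem. Mica with magnesium concentrates and orients hexamers, so patches may grow there that never exist in solution. Adhesion can pull a naturally curved sheet flat. Conversely, because the two faces of a hexamer differ in shape and charge, uneven attachment or tails trapped underneath could make a patch dome. Paralogues differ in surface charge and C-terminal extensions, so these effects need not cancel in a ranking. Meanwhile, any closed cages may remain in the liquid or appear as blobs that you would not profile. Your best cage former could thus be represented only by its flattest products. The dilution series tests crowding, but every dilution meets the same surface, so a reproducible ranking could still reflect interactions with mica.

I would proceed with one addition before allocating anything: assemble each paralogue in the same buffer without mica, at concentrations high enough to drive assembly, and examine the unfractionated mixture by cryo-electron microscopy, with tilted views to establish shape. Assign a paralogue to nanocages only if it curves there too. I am confident that mica alone cannot establish intrinsic curvature, though less sure that it would actually reverse your assignments.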